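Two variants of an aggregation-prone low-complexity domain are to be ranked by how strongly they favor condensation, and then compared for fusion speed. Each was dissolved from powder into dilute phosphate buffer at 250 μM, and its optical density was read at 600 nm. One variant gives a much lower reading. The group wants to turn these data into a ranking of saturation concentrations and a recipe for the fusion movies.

The usual approach assigns the clearer variant a higher saturation concentration and adds more protein, wrongly treating turbidity as condensed volume.

Mass balance gives C = φCdense + (1 − φ)Csat, with total, dense-phase and saturation concentrations C, Cdense and Csat. Thus the equilibrium volume fraction is φ = (C − Csat)/(Cdense − Csat).

Droplets of radius r have number density n = 3φ/(4πr³). Turbidity is nσ, where σ is the scattering cross-section. Well below the wavelength, σ scales as r⁶, so turbidity scales as φr³. Doubling φ while halving r therefore quarters it.

Concentrated sticky domains can stall as tiny, nonfusing droplets, so the clearer variant could be far above saturation. Evidence for this is limited, so test it by diluting twofold with identical buffer and watching several minutes for growth and increased cloudiness.

Rank the variants by the lowest concentration giving microscopic droplets, at matched pH and age. From there, step upward twofold to locate each variant's possibly narrow fusion window, and film within its thioflavin T lag phase.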